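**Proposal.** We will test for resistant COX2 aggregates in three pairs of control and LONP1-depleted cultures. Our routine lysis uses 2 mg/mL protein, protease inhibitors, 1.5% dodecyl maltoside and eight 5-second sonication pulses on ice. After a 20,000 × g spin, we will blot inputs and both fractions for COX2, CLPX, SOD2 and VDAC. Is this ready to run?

**Review.** You treat everything collected as one thing, which misleads when something else gets in. A tally of fungal pathogens in grass pots, for instance, can be swollen by a fungus that probably attacks only moss.

The equivalent here would be easily dispersed COX2, which pellets from LONP1-depleted cells after detergent alone and inflates apparent aggregation. It has to reach the centrifuge undispersed, however, and your lysis already includes sonication, which largely releases it. Your markers cover the power setting, since CLPX should pellet from depleted cells while SOD2 and VDAC dissolve.

Run it unchanged. Calculate pellet/(pellet + supernatant), and take any COX2 excess over control as support for aggregation.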